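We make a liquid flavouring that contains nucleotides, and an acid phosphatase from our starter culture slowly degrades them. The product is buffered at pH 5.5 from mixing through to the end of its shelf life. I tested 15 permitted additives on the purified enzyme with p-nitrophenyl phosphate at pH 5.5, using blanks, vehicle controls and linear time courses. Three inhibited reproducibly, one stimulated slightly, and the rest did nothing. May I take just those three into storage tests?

Yes, go ahead with those three. Screening only in acid can lose useful inhibitors when the compounds will be used at another pH, or when the conditions of use are still open, because a ligand's effect can change in mild alkali. Your product stays at pH 5.5, and that is where you measured. An additive that inhibited only at pH 8 would not protect it. Set the other twelve aside, run dose series on the three at pH 5.5, and confirm that they preserve the nucleotides in the flavouring itself.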